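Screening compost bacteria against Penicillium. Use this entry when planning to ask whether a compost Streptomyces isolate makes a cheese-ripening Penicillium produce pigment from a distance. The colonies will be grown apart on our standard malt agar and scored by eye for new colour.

1. Add a second format, because dense growth might conceal a response. It seems to when Streptomyces rapamycinicus induces Aspergillus nidulans, whose pigment shows clearly on nutrient-free agar.
2. Pour nutrient-free plates and feed each organism from its own plug of growth agar, keeping outgrowth thin.
3. Run replicates beside malt plates, since the benefit is untested for this pair.
4. Include fungus-only controls for both formats, because media can themselves cause colour.
5. Score before contact. Keep malt agar if it shows clear induction, and switch if only the plug plates do.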